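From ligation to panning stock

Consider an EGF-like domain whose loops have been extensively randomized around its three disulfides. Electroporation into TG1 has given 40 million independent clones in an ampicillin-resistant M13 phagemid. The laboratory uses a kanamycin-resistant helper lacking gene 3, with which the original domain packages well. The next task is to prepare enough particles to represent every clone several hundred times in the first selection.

The best cloning strain may be a poor production strain. Superinfecting an F-positive library can give titers several logs below the parent's. One unproven explanation is that released particles carry harmful variants into neighboring cells through their pili. How often this happens is unknown, so try the actual library at small scale, and retain superinfection if it yields well.

Otherwise, reserve TG1 for cloning, titering and recovering selected phagemids. Grow the library without helper and extract its plasmids. Electroporate these into an F-negative strain, such as DH5alpha, previously transformed with the helper genome. With T transformants and N equally abundant clones, the fraction retained is 1 − exp(−T/N), so this library needs 120 million transformants for 95% coverage.

Following recovery, shake overnight at 32°C without baffles, in 50 µg/mL ampicillin and 70 µg/mL kanamycin. At the expected 10^10 to 10^11 colony-forming units per mL, 2 mL of cleared supernatant supplies 500 to 5,000 copies per clone. Buffer it, block it and pan directly. Every subsequent round passes through TG1, purified DNA and the F-negative producer in that order.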